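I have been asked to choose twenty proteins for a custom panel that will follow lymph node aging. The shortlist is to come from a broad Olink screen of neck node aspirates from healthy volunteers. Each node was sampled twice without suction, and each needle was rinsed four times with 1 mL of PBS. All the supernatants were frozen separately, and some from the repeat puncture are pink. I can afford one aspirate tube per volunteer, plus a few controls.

My shortlist depends on recovery, because rinsing dilutes a needle's contents about a hundredfold. I will screen the second pass's first rinse, since the cleaner-looking first pass tends to give sparser, less consistent profiles. Pink alone will not disqualify a tube. For several volunteers, I will fill an identical needle with finger-prick blood, rinse it with 1 mL of PBS, and process it identically. Under one detection rule, proteins found only in the aspirate become candidates. Evidence for this preference is thin, so I will first compare both passes in a few volunteers.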